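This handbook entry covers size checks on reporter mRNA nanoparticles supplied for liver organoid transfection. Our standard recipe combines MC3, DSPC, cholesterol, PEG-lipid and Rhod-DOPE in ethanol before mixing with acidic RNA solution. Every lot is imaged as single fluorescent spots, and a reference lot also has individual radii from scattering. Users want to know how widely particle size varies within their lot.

Most people would take the square root of spot brightness, but here that usually exaggerates the spread.

1. Expect rhodamine to track volume, probably because cationic MC3 pulls the negatively charged dye inside during mixing. RNA/rhodamine consequently changes little with size.
2. Fit log brightness against log scattering radius in the reference lot, because few formulations have been characterized. Expect a slope b near 3.
3. Convert brightness ratios to radius ratios with (I₂/I₁)^(1/b), so that sizing follows the measured scaling.
4. Use labelled PEG-lipid when you need area, because it stays at the surface.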